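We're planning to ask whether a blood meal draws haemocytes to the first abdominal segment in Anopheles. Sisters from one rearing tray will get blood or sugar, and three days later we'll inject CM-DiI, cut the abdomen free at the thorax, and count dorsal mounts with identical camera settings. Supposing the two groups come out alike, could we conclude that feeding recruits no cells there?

Differences in larval nutrition often confound such work, but a shared tray largely removes them.

Look at where the specimen is severed, though, because it is immediately next to where you measure. Breaking tissue open can turn it into a second destination for a label. Targets within its glow go unrecorded, so a real increase can occur unseen, even when both groups are handled identically.

In your mounts that tissue is flight muscle. Both groups would be undercounted, and recruits that settled near the damaged fibres could be missed altogether. Similar numbers would therefore not rule out recruitment, and no standard correction factor exists to rescue them.

Flight muscle takes up CM-DiI when dissection disrupts it, and hides first-segment haemocytes that can be seen in the unopened mosquito. Inject about 75 µM dye with 0.75 mM Hoechst, well away from that segment, and allow 20 minutes at 27°C. Anaesthetise on ice, restrain each female dorsal side up with her wings parted, and count promptly through the cuticle. Confirm that cells are equally easy to see on both diets, and make your comparison from these whole-animal counts.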